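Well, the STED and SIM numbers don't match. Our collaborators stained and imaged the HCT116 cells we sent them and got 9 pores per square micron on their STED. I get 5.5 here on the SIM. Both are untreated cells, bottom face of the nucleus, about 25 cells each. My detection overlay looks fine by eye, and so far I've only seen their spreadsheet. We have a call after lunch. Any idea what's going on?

Most likely it's resolution, and neither of you has done anything wrong. SIM resolves about 100 to 130 nm, roughly one pore diameter, so close neighbors merge into spots that STED can separate. At 9 pores per square micron, that could plausibly give you 5.5, and your overlay would still look fine because a merged pair looks like one good spot.

Their count could also be high, since STED can partly resolve a pore's ring and software may count the pieces separately. After that, I'd consider differences in antibody, fixation or how you each defined the area.

Before the call, ask for two or three raw images with detection overlays, plus the antibody, pixel size and minimum spot separation. Multiple detections within about 100 nm suggest split pores, which they should merge. Then blur their images to your resolution (a Gaussian sigma of about 45 nm if theirs is 50 nm and yours 120 nm), match your pixel size and run your detection. If their overlays are clean and the density falls to around 5.5, resolution explains it. If it stays near 9, image one of their coverslips on your SIM to separate staining from imaging.

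I'd propose using STED for absolute density and SIM for comparisons, confirming key results by STED because SIM understates increases as pores get crowded.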